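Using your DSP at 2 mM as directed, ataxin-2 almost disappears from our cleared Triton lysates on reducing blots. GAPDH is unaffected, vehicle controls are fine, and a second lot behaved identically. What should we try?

Check the pellet from your clearing spin, as that is most likely where the ataxin-2 has gone. It associates with polysomes and other large RNA-protein assemblies, which 2 mM DSP can link into Triton-insoluble material while GAPDH stays soluble. Keeping such proteins soluble may take about 100-fold less DSP than the standard dose. The matching result with a second lot makes a reagent fault unlikely.

Blot equal cell equivalents of unspun lysate, supernatant and pellet from treated and vehicle samples. Sonicate in 2% SDS sample buffer, heat with fresh 100 mM DTT, and keep the stacking gel on for transfer. There are three likely outcomes:

1. A normal-sized band in the pellet confirms lost solubility, which calls for much less crosslinking and possibly stronger extraction.
2. Signal in the well or a high smear suggests incomplete cleavage. Reduce for 30 minutes at 37 °C before heating.
3. Weak signal in every fraction suggests epitope masking, because lysines remain modified after DSP is cleaved. Try an antibody against another region.

For a solubility problem, compare 0, 0.5, 1, 5, 10, 25, 50 and 100 µM DSP for 30 minutes at room temperature, since a few twofold dilutions from 2 mM can miss the window. Around 10 µM is a reasonable first guess, but the right dose for ataxin-2 is uncertain, so blot supernatant and pellet at each. Make the stock fresh in dry DMSO, apply it in PBS to washed cells, and quench with 20 to 50 mM Tris, pH 7.5, for 15 minutes. Keep the handling brief, since stress can drive ataxin-2 into granules.

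If Triton extraction is still poor, lyse in RIPA buffer containing 0.1% SDS and 0.5% deoxycholate, and sonicate briefly on ice before clearing. Recheck the dose in this buffer. Leave out reducing agents until elution, as they cleave the crosslinker. Unless you need RNA or RNA-dependent partners, a 30-minute digest with Benzonase at about 100 U/mL and 2 mM magnesium chloride, without EDTA, can release more protein. If you are immunoprecipitating, choose the highest DSP dose before ataxin-2 shifts into the pellet, and confirm against the vehicle control that it improves recovery of a known partner such as PABPC1 or DDX6.

Should ataxin-2 remain insoluble, dissolve the pellet in 1% SDS without reductant, then dilute tenfold into Triton buffer before capture. The crosslinks will survive, although your antibody must recognise the denatured protein.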